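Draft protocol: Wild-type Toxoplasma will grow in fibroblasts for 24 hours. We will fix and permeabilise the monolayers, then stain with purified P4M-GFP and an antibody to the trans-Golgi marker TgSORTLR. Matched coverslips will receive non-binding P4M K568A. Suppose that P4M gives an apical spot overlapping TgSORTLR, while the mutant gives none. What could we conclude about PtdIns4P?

Comments: Nonspecific sticking would be most readers' objection, but a blank mutant answers it.

A detector can also provoke what it detects, much as frequent measuring flashes can apparently depress photosynthesis in chilled plants. That requires a specimen able to respond. Strongly expressed in living tachyzoites, P4M builds a Golgi-like cluster of small vesicles containing dense granule cargo, probably by stalling their maturation. Your parasites meet it only after fixation, when traffic has stopped, so it cannot build that cluster. Proceed as drafted.

1. Image probe and mutant with identical settings.
2. Measure overlap with TgSORTLR across independent cultures.
3. Report the spot as evidence of accessible PtdIns4P at the trans-Golgi in fixed parasites.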